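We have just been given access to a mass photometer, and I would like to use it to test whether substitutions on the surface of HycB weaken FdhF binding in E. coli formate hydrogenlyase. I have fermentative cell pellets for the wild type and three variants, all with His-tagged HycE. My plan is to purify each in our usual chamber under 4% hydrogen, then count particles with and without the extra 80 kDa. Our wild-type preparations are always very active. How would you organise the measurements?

First, move all four purifications into air. Under hydrogen even the wild type retains only traces of FdhF, so every histogram could look alike whatever your substitutions do. High hydrogenase activity gives no assurance, because it does not require FdhF.

Keep growth fermentative, but stay in air from cell breakage through measurement. Begin with wild type alone. Extract membranes in 0.5% LMNG, lower that to 0.005% for nickel capture and gel filtration, and collect the earlier of the two main species, which still has HycC and HycD. Choose fractions by the co-eluting 80 kDa band and verify it by mass spectrometry. The evidence for this approach is narrow, so establish your own yield before using the variant pellets.

For each sample, divide the FdhF-containing counts by the total counts for the complex with and without FdhF. Match concentrations and time after dilution, and record a detergent blank. Expect incomplete occupancy even for wild type. Your conclusions will apply to air-exposed enzyme, which loses most of its hydrogen-uptake activity, so make separate anaerobic preparations for those assays.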